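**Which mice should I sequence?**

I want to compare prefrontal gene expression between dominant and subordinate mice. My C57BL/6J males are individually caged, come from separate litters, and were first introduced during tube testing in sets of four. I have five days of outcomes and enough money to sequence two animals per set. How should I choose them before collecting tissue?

Most people would take the highest and lowest win totals, but that risks sequencing arbitrary groups. Strangers meeting only in tubes tend to keep trading places, probably for lack of territorial experience. Postpone collection. Have every male host each rival in his home cage for 30 to 60 minutes. His share of the pair's defensive time predicts low rank better than attacks or weight do. Retest for at least seven days, selecting animals only after four unchanged round robins. Results from different labs conflict, so compare your stability with simulated random wins.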